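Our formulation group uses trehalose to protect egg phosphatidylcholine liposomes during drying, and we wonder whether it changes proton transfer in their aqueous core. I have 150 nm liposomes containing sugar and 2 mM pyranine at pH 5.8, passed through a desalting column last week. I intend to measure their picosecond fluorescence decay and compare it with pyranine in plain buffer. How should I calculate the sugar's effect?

You first need dye-loaded liposomes without trehalose. Encapsulation in phosphatidylcholine can by itself roughly halve pyranine's transfer rate, probably through membrane contact, and your comparison would credit that to sugar.

Prepare both batches with matching size, loading, buffer and pH, keeping each osmotically balanced. Run the column again just before measuring, since dye that escaped during storage pulls the result toward the free-solution rate.

Excite near 400 nm and collect at 460 nm. Fit the early decay, convolved with the instrument response, and keep the recombination tail separate. Use 5 ns⁻¹ as the first guess, with bounds of 2 and 12 ns⁻¹. Then report the ratio k(liposomes with sugar)/k(liposomes without sugar).

Also measure free dye and unfiltered liposomes in each medium. Should filtered, sugar-free liposomes give about 9 ns⁻¹, look for external dye first. The slowdown is thinly documented even for POPC, so your egg lipid needs its own baseline.

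Your ratio compares effective rates and could partly reflect altered dye association, which anisotropy can help check. Questions about transfer at the headgroups require a tethered probe.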